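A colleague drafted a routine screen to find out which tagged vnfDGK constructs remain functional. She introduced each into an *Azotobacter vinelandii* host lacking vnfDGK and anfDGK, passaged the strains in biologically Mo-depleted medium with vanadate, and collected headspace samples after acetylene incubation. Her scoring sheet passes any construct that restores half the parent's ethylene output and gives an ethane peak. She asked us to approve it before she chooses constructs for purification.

Our review is that an empty vector could pass both criteria. In this medium the host itself can produce roughly parental amounts of ethylene, with the same ethane fraction of about 0.6%. It builds up NifDK and still has the genes to make FeV-co, which that protein plausibly takes up. Neither gas therefore shows that a tagged Vnf protein works.

Before scoring anything, she should run the empty-vector host beside the parent, a ΔnifDK strain and cell-free blanks. Support for the expected host activity is narrow, and this pilot will establish it in her hands. An active host should prompt PCR of the deletions and immunoblots for NifDK, VnfK and VnfG before anyone discards it as contaminated. She should also measure cellular Mo by ICP-MS, since each pmol can support around 0.2 nmol ethylene/min.

For choosing constructs, we recommend moving them into a host that also lacks nifDK, maintaining it with ammonium and derepressing before the assay. Activity above that host's empty-vector control can then be credited to the construct. Purification should wait for that result.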